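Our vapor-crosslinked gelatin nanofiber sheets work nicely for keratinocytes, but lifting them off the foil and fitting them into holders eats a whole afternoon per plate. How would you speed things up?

I'd spin straight onto whatever goes into the plate, so you never handle a loose sheet. For submerged culture, fix 13 mm coverslips to the foil with tiny tabs of double-sided tape, spin, and cut around them. Crosslink the whole batch on the glass, then quench, wash and drop them into 24-well plates. A silicone ring holds down any edges that lift.

For air-liquid interface culture, spin onto nonstick foil or baking paper, glue membrane-free inserts onto the mat with medical-grade silicone, and trim once cured. Crosslink them mounted, leaving a little slack for shrinkage.

If you must keep your holders, use baking paper and punch through mat and backing together, peeling only after positioning. For very thin sheets, spin onto about 175 µm of polyvinylpyrrolidone fibers instead, crosslink together, clamp dry without bending the brittle stack, and dissolve the backing in water. Try a few first, since changing the backing can alter thickness and crosslinking time.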